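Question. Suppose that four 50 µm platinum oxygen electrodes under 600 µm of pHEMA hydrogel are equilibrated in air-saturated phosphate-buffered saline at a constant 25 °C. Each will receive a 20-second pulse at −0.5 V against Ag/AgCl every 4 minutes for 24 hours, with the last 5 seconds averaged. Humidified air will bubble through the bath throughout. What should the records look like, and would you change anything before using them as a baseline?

Model answer. Each reading drives a reaction at the sensor, and there will be 360 of them. When a measurement leaves even a slight lasting change in the instrument, error builds with the number of measurements. A pause lets consumed material return, but need not undo that change.

Here the bath holds oxygen constant, yet the records should slope. For this design, frequent pulsing is known to increase current magnitude, by roughly 65% a day at 2-minute intervals against 3% at hourly ones. Reactive intermediates may alter the polymer, though this is unproven. At a provisional 0.1% per pulse, expect a climb of about 35%, with the four traces spreading apart. It would look like rising oxygen.

The interval should therefore be set by total pulses, since time for oxygen replenishment does not ensure stability. I would read hourly, which loses little because the coating needs about 37 minutes to register 90% of a step. If more points were essential, a 5% tolerance would allow about 50 pulses, or one every 30 minutes. I would verify that schedule against hourly pulsing for the full day, with at least three sensors in each group.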